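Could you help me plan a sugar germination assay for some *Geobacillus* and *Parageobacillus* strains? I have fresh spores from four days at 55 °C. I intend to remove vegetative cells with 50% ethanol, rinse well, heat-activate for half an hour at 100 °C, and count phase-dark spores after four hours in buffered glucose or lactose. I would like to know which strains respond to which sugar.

Drop the heating step. Ethanol already activates these spores, and heating them afterwards can cut germination to about 5% or less despite rinsing, making responsive strains look negative. Use 50% ethanol for one hour at 25 °C, wash four times in water, and go straight to the assay. If you prefer heat activation, clean with water only. Few strains have been examined, so check yours by comparing neither treatment, each alone, and ethanol then heat. Judge each sugar from the portions treated once.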